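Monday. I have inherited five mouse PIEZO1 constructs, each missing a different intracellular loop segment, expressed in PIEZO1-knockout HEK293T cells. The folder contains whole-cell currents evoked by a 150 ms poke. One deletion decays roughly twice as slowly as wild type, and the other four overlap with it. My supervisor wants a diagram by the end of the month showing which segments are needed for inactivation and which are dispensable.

My instinct is to pursue the slow one, but the four negatives are where I could go wrong. Cells relax under a parked probe, so channels probably close from loss of force whether or not they can inactivate. A badly impaired deletion could be hiding among those four, and extra poking would only repeat the bias.

So all five go onto cell-attached pressure clamp beside wild type, in high potassium at −60 mV. I'll give 500 ms steps to −80 mmHg in 5 mmHg increments, with a second at +5 mmHg beforehand. My readout is peak over final current, averaged across three pressures near saturation. Around 5 would be ordinary, and around 2 would suggest impairment.

Patches adapt too, so I'll also see how much 500 ms at −20 mmHg shrinks an immediately following −60 mmHg response. I can only call a deletion normal if both readouts agree with wild type.

Not every lab finds the same gap between stimuli. I'll run a known slow mutant both ways to check ours.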